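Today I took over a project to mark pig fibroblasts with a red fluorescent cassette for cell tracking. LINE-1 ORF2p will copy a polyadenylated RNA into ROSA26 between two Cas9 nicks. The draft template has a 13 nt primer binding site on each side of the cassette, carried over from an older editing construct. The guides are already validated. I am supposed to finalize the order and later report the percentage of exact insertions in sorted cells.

I will lengthen both binding sites to about 30 nt before ordering. A perfect 13 nt match does not fix where ORF2p starts, because it favors poly(A), tolerates mismatches and apparently primes on the tail. Half my first-strand junctions could be wrong in cells that still glow red.

Longer sites might make about four in five clean without costing yield, though 50 nt could reduce insertion. Those estimates are thinly supported and may not transfer to pig cells. I will therefore measure insertion rate and score each junction separately, as indel-free reads over all quality-passing reads.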